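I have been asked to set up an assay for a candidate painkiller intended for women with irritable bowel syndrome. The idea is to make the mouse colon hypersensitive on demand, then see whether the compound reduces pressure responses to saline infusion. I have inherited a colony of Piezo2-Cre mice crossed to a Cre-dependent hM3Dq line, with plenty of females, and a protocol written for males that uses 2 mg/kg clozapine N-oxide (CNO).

I can't use these females. With hM3Dq across the Piezo2 lineage, that dose would kill them, and neither much lower doses nor intrathecal delivery has offered a usable window free of breathing trouble. I need Piezo2-Cre mice without the hM3Dq allele. I'll inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colon wall to confine the receptor to colonic afferents, wait two months, then give CNO while watching breathing. Males will be my positive controls, because females may develop no hypersensitivity to treat. Evidence on that is thin, so I'll check before testing the compound.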